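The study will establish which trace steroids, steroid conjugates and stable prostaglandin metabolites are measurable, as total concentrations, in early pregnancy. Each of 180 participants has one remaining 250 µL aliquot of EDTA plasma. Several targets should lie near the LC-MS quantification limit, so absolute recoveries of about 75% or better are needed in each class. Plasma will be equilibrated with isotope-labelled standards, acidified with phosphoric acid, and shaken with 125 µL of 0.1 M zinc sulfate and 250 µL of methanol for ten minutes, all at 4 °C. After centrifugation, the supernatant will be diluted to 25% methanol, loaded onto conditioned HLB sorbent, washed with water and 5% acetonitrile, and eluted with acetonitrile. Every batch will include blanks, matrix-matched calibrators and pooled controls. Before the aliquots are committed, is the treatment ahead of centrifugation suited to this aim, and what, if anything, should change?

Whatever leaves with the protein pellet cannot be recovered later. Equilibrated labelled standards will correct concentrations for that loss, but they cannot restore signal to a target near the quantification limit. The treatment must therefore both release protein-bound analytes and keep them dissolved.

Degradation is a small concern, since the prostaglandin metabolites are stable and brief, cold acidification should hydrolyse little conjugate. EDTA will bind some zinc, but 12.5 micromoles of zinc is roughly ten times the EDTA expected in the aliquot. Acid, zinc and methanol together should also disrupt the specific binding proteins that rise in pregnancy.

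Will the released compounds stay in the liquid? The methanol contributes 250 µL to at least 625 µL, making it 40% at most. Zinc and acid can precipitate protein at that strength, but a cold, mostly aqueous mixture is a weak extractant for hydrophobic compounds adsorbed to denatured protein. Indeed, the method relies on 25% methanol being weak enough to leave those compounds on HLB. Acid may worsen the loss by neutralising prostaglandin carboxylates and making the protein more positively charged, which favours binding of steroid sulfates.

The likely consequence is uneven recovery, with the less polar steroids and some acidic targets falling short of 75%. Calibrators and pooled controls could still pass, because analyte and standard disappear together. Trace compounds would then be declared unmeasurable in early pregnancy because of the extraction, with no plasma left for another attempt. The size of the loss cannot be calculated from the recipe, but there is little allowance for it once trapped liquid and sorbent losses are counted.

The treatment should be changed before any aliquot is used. Since the suspected losses all involve precipitated protein, can that protein be broken up before it falls? Chemistry alone does not say whether this would help, but experimental results suggest that a short proteinase K digestion tends to improve recovery, while phosphoric acid can reduce it. The evidence is limited, and release of trapped analyte is only the probable explanation.

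Omit the acid. To 250 µL of plasma already equilibrated with standards, add 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M calcium chloride, giving about 0.4 mg/mL and 5 mM. Shake vigorously at 37 °C for 15 minutes. Then add 125 µL of 0.1 M zinc sulfate and 250 µL of cold methanol, shake for ten minutes at 4 °C and centrifuge. Adding 0.6 volumes of water to the supernatant gives about 25% methanol for loading.

First confirm about 75% recovery for each class in spare pooled plasma, using raw areas from spikes added before and after preparation. Also compare endogenous peaks in digested and undigested pregnancy plasma, because a fresh spike may not bind as the native compound does.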